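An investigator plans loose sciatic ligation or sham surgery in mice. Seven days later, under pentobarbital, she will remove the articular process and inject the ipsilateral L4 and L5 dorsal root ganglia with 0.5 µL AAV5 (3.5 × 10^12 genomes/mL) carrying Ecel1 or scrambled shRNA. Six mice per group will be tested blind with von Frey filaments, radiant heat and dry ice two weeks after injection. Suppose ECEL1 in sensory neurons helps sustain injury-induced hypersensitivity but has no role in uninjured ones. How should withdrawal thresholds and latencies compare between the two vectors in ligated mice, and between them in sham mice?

From the sensory neuron's side, ligation brings a week of injury signalling before the virus arrives, so hypersensitivity is already established. AAV5 then needs time to uncoat and express its hairpin. Two weeks is reasonably sufficient after direct ganglion injection, and ligation hypersensitivity normally persists at day 21. Incomplete transduction should limit the size of the effect without erasing it.

You might worry that bone removal and injection weaken the limb, making slow withdrawal look like relief. However, both vector groups get the same surgery, capsid and dose, with two weeks to recover. A misleading difference would need motor damage specific to the Ecel1 hairpin. That is unlikely with a small injection into ganglia, since motor neuron cell bodies lie in the spinal cord, and it would probably show in the knockdown shams too.

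In ligated mice, expect Ecel1 shRNA to give higher ipsilateral von Frey thresholds and longer heat and cold latencies than scrambled shRNA, probably recovering partway towards sham values. In sham mice, the two vectors should give similar, near-baseline results, because their largely uninjured neurons do not depend on ECEL1.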